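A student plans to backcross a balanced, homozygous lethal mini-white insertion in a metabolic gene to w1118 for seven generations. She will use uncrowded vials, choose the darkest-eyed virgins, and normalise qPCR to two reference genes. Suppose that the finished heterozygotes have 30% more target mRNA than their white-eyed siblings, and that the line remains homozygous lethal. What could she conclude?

Model answer. She cannot yet attribute anything to the allele, because she selected on marker intensity without confirming position. If two marked elements share a chromosome, recombination can separate them, and selection retains whichever shows more strongly.

Her dark flies may thus carry only an unannotated insertion, making any claim of compensatory upregulation premature. This occurs with jeb[k05644], whose true carriers are orange-eyed with modestly reduced mRNA. The red derivative lacks the allele, yet is also homozygous lethal and has unexplained excess mRNA. The evidence is from one stock, so pale is not always correct.

She should run a transposon-to-gene junction PCR, with the original stock and w1118 as controls. If her line is negative, she must restart from the original, isolate every shade and genotype the founders after breeding. She should remeasure expression once a junction-positive line gives only one pigmented shade.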